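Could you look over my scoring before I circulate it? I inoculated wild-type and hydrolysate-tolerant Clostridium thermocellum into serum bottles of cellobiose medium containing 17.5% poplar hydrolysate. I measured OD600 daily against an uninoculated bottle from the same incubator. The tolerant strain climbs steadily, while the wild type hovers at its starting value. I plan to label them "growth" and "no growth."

Blank each culture with its own supernatant before writing "no growth." Both strains can decolorize this hydrolysate enough to read negative against your bottle, so the wild type could be gaining turbidity while losing color.

Repeat the cultures, sampling from inoculation onward. Read each sample against water, centrifuge, and promptly read the supernatant at identical dilution and path length. Subtract the second value from the first, and look for an increase beyond replicate noise. Evidence on the effect's size is thin, so confirm with cell counts. Meanwhile, label the wild type "growth unresolved."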